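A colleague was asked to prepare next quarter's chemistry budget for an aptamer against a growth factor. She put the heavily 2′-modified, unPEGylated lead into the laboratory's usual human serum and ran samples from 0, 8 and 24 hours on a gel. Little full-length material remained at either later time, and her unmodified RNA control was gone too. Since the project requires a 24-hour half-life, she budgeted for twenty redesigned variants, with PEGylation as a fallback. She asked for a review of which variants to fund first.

The budget assumes that the lead needs redesign, which this gel cannot establish. Human sera can differ more than tenfold in how quickly they degrade a modified aptamer. A reactive one can destroy much of an approved drug's oligonucleotide within an hour, although the same molecule survives a day elsewhere. Plain RNA offers no calibration, since it fails in nearly all sera. Before committing money, she should do the following.

1. Collect at least three independent human sera that have not been heat-inactivated, keeping each separate. Include serum from the planned animal species as an additional test.

2. Buy a chemically similar, clinically validated benchmark, such as the pegaptanib oligonucleotide, without PEG and preferably with matching end protection.

3. Rank the sera by how fast they degrade the benchmark, and reserve portions of the fastest for any future variants.

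4. Incubate lead and benchmark side by side in all sera at 37 °C, at equal concentrations and serum fractions. Make the zero sample with serum that is already quenched. Stop further samples at 5, 15 and 30 minutes and 1, 2, 4, 8 and 24 hours, adjusting until several points bracket each half-life.

5. Measure the full-length fraction by denaturing PAGE, fit exp(−kt), and take 0.693/k as the half-life. Give a lower bound wherever over half survives to the end.

6. Report the lead's half-life divided by the benchmark's for each serum. If neither decays, find a more reactive serum.

7. Keep the lead if it matches or beats the benchmark in reactive serum and survives long enough for its purpose in ordinary sera. Fund variants if it is reproducibly worse. Repeat borderline comparisons independently, and verify that surviving material binds.

This decision rule has not been formally validated, and the frequency of reactive sera is unknown. PEG may give only modest nuclease protection, so it is a weak fallback. Because pegaptanib is given into the eye, a favourable ratio does not prove systemic suitability, and circulation time must still be measured in animals.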